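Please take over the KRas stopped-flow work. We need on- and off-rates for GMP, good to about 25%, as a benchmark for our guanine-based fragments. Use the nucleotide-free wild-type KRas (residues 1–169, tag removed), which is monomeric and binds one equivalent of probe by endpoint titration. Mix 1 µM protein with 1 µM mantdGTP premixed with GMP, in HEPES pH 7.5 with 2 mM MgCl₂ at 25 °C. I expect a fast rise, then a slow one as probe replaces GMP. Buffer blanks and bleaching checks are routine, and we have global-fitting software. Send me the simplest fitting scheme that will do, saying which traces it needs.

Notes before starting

GMP is invisible here, so both of its rates have to come from how it changes the probe trace. Before assigning the slow rise to GMP leaving, I need to know whether I would see one without GMP. Mant isomers could give two phases, but the deoxy probe cannot exchange its label between ribose hydroxyls. Oligomers or a large dead fraction could also complicate things, but the protein is monomeric and binds a full equivalent. Bleaching is already covered.

The concentrations matter more. With protein and probe both at 1 µM and binding essentially irreversible, they deplete together, giving a long second-order tail even without competitor. A double-exponential fit could mistake that for displacement. Numerical integration handles it, provided I know the probe's association rate independently.

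The endpoint titration also says nothing about how quickly all the protein becomes available. Nucleotide-free Ras is floppy, and a slowly converting fraction, or one holding leftover weak ligand from preparation, would eventually bind fully while adding its own slow rise. Ras also binds nucleotides through a loose complex followed by isomerisation, though at 1 µM that should collapse into one apparent step. Any real slow phase of the protein's own could be absorbed into the GMP off-rate and push it beyond 25%. A trace without GMP would expose that, whereas a buffer blank would not.

I'll propose one global numerical fit with two competing reactions, irreversible probe binding and reversible one-step GMP binding, sharing three rate constants and a fluorescence scale. It needs a probe-only trace and about five GMP concentrations, spanning slight to strong suppression of the fast amplitude, all followed to completion. My one precaution is to record the probe-only trace first, for as long as the slowest competition trace. If it departs from second-order behaviour, I'll fix the extra step from those data before fitting GMP. I'm fairly confident the two reactions will suffice.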